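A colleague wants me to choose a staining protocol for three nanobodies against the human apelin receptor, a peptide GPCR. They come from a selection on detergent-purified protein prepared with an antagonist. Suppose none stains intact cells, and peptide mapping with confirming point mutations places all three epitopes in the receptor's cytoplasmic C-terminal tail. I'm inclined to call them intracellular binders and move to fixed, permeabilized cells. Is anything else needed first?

The blank stains alone wouldn't convince me. With the angiotensin II type 1 receptor, some nanobodies selected on purified protein bind the outside of cells only when a particular antagonist is there. If these epitopes were unknown, I would allow for that possibility and test the purification drug, other antagonists and the agonist before naming a face.

But I have direct mapping to the cytoplasmic tail. That tail lies behind the membrane, which explains why intact cells stay dark. Putting a drug in the extracellular pocket won't give a nanobody access to it, so those extra wells would add nothing to the assignment.

What remains is routine staining work. I'll fix and permeabilize receptor-expressing and receptor-negative cells side by side, try a short dilution series of each clone, and include a detection-only control. If the signal is poor, I'll vary the fixation, which can mask an epitope.

I'll record all three as intracellular binders and go ahead with permeabilized cells, using whichever clone gives the cleanest receptor-specific signal.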